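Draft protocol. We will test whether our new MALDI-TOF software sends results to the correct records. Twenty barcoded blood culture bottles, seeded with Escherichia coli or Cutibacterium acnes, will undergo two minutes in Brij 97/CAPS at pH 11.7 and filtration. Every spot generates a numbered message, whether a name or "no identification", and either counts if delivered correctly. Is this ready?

Comments. Digestion can remove bystanders, as a harvesting protease probably removes the coating beneath cultured heart cells. This buffer can likewise cost you thick-walled C. acnes, and often Neisseria meningitidis, reportedly through lysis before filtering. Labs' findings diverge, so diagnostic use calls for checking each species.

Such losses mislead only when the answer depends on naming the organism. Here, a failed identification tests delivery equally well, so proceed unchanged.

1. Scan each bottle, then lyse, filter and wash three times.
2. Spot in duplicate with formic acid and matrix.
3. Match every numbered message to its record, including those that name nothing.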